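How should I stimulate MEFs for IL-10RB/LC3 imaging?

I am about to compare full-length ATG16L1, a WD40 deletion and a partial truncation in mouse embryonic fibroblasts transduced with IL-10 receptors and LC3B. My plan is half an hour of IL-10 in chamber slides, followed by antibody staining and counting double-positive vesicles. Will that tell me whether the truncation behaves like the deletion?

Best answer: You need to add bafilomycin A1 to all three lines first. IL-10 by itself produces almost no IL-10RB/LC3 overlap, so your genotypes would look much alike. Pretreated full-length cells show plenty, and WD40-deleted cells show less.

A reasonable first attempt is 75–100 nM for one to two hours, then 50 ng/ml IL-10 for 30 minutes with the drug left on. Tune that until your two controls separate. Then compare the truncation's fraction of LC3-positive receptor vesicles with theirs, and write it up as "overlap under bafilomycin".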